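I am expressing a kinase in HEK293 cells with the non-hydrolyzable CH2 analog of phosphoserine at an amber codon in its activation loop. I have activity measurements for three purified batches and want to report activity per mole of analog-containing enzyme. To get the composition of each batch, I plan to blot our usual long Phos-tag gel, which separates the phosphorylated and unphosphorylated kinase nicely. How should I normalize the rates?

Your denominator depends on the incorporated fraction, so shorten that gel run first. Although its higher second pKa suggests weak Phos-tag binding, the analog can run far above both phosphoserine and serine. A run that separates those two can diffuse its band, making you undercount modified enzyme and overstate its activity.

1. Make serine, phosphoserine and analog standards in E. coli. The migration evidence is narrow, so check the spacing for your kinase.
2. Start with an 8% Phos-tag gel at 25 mA for 100–120 minutes. Choose the shortest run giving a compact, separate analog band, and let the other forms co-migrate.
3. Include a no-analog culture and wild-type kinase from the same cells, since native phosphorylation can add bands.
4. Blot the whole resolving gel. Score the high, analog-dependent band matching the standard, and calculate f = upper / (upper + lower).
5. Confirm the residue by tandem mass spectrometry.

Divide each rate by f times the total moles of kinase, after subtracting any activity contributed by enzyme lacking the analog.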